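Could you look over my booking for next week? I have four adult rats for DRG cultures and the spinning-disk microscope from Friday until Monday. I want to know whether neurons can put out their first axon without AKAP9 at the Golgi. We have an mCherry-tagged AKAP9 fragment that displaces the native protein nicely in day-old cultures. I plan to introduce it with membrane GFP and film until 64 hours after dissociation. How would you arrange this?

Use CRISPR knockout for the weekend film. Prolonged fragment expression compromises survival, so dying cells would pass for blocked ones, while those remaining might express little fragment. Knockout works soon enough if delivered before plating.

Nucleofect about a million fresh cells with membrane GFP and BFP-marked Cas9 targeting AKAP9 (0.5–1 µg each, 2 µg maximum in total), and replace the medium two hours later. Include a non-targeting guide and ideally a second targeting guide.

Depletion is only thinly documented, so stain sister dishes for AKAP9 and GM130 at 48 hours. Check γ-tubulin recruitment by GM130/γ-tubulin proximity ligation with time-matched controls.

Acquire frames every 10–20 minutes over hours 24–64, at 20–50 ms. Working blind, calculate for each rat the share of viable, initially axonless, BFP-positive neurons that form a sustained axon. Record deaths and existing axons separately, and confirm comparable survival between groups.

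Save your fragment for 24-hour staining or short EB3 movies around 36 hours. You will need those to tie a whole-cell knockout effect to the Golgi.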